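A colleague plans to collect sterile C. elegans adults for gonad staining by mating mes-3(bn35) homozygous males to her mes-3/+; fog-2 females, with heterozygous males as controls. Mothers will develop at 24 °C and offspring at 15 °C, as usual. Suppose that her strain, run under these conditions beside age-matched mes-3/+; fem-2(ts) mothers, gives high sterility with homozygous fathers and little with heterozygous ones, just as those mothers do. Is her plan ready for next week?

Yes, it is ready. The choice of mother becomes a concern when an unverified strain replaces mes-3/+; fem-2(ts), the background in which fathers lacking MES-3 sire mostly sterile hermaphrodites. Fertile offspring could then reflect an insensitive cross and be mistaken for zygotic rescue. Here, however, her strain matches the fem-2 cross side by side, with high sterility confined to homozygous fathers. That is exactly the test for adopting a substitute, whatever makes the offspring sensitive. She should keep her fog-2 females and her temperatures, and collect the worms as planned.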